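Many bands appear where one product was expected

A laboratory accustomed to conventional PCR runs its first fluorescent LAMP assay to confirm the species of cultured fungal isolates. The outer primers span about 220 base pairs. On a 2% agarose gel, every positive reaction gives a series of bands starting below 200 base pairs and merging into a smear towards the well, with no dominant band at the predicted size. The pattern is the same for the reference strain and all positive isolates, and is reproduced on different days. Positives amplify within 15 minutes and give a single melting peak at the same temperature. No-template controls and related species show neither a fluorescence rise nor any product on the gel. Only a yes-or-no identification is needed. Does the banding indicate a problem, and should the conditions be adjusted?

No, this is the normal appearance of a successful LAMP reaction, and the conditions should stay as they are.

Unlike PCR, LAMP builds stem-loop products containing increasing numbers of inverted repeats of the target. These run as a ladder that merges into a smear. The outer primers mainly displace strands early on, so their 220 base pair span does not predict a dominant band. The inner primers define the smallest products, which explains the bands below 200 base pairs.

The evidence for specificity is good: amplification is fast, the pattern matches the reference strain, there is one consistent melting peak, and both related species and no-template controls stay negative.

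For routine identification:

1. Include the reference strain and a no-template control in each run, with an extraction blank for each batch.
2. Call an isolate positive when it amplifies within a fixed cutoff, such as 20 to 30 minutes if negatives stay flat that long, and melts within about 1°C of the reference.
3. Repeat any late signal or shifted peak. If a negative is unexpected, check the extract with an ITS PCR.

The gels can now be dropped. Opening LAMP tubes releases abundant product that can cause persistent false positives, and the melt already provides confirmation with the tube closed.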